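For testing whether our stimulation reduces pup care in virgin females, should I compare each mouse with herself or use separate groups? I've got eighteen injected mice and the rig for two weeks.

Compare each mouse with herself, since pup care varies widely between virgins, but stimulate during her first ever pup encounter. Even one unstimulated session can establish care that stimulation no longer overrides, so skip baselines, screening and counterbalancing. This is known for perifornical Ucn3 neurons and uncertain elsewhere, so pilot both orders if you can spare animals.

Spend two or three days habituating them to the patch cord without pups, then run on, off, on, a day apart.

Use five minute home cage tests at the same time of day, with two pups aged one to four days placed away from the nest. Score retrieval latency, pups retrieved and crouching blind, along with locomotion, and stop at any attack. Keep non-retrievers, treating their latencies as censored.

Run control virus females identically, adding some if you have none, to account for practice, light and heat. Test the group by session interaction. Expect controls to improve while stimulated females worsen in session three, so don't give up after an unremarkable first day. Aim for about fifteen per group, as nine will only detect a large effect.

Separate groups are better if you care about first exposure or learning, or if suppression outlasts the session, so compare the groups on the off day too. This design also can't separate acute from cumulative effects of stimulation.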